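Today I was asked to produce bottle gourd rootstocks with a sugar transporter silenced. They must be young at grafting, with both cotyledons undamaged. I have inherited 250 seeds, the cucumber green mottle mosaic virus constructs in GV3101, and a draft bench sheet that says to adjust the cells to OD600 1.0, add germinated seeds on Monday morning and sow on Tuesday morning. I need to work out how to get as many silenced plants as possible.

Those seeds would spend a whole day at a density meant for leaf infiltration. With such long contact, silencing tends to peak much lower, and 1.0 could leave me several times fewer rootstocks. I will dilute to 0.4, taking stock volume as final volume × 0.4 ÷ stock OD600, and keep the soak plain, without vacuum, surfactant or cysteine. That optimum is not firmly established, so I will first check 0.2 to 1.0 using phytoene desaturase bleaching and matched empty vectors, keeping whichever density yields the most usable silenced plants per seed.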